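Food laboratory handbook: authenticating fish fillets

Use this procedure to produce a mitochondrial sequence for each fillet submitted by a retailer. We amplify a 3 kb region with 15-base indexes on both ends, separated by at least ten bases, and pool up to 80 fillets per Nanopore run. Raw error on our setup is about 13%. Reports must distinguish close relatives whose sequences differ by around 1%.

1. Load few enough fillets to retain at least 100 reads each, and reserve some empty index combinations to reveal misassignment.
2. Accept reads only when each index is within two edits, and configure primer matching independently. Four edits can place one fish's noisy reads with another's, even with these indexes, producing consensus errors that exceed the differences we report.
3. Apply quality and length filters. Under 30 reads, try three edits, then rerun the sample if necessary. Never go to four, since the added depth may come from other fillets.
4. Search reads against our reference library, then build and polish the consensus. A second species from the same run may indicate index crossover, so investigate before reporting adulteration.
5. Validate depth by repeatedly subsampling independently sequenced fillets at several read counts. Raise the target if accuracy is still improving there.
6. Validate tolerance by trying several settings and staying below any surge in the proportion assigned to empty combinations. Evidence for these limits is thin and may not transfer to every assay.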